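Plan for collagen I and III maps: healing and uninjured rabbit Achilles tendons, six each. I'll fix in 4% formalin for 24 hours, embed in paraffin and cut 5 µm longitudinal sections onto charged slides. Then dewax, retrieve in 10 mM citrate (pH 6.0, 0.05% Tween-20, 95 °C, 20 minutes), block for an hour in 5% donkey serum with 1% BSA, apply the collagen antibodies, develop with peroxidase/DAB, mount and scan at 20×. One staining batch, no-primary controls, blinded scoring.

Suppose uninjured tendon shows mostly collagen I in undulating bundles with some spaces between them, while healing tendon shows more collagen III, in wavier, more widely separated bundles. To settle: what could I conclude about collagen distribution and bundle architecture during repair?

Collagen denatures and shrinks when heated, even after formalin fixation. Twenty minutes at 95 °C can make tendon bundles buckle, separate and lift, despite charged slides, creating the very waves and gaps being scored. Batch staining won't cancel this, because immature, less cross-linked repair tissue may deform differently. The no-primary controls are heated too.

I could conclude that healing tendon has more collagen III staining, and describe its broad location where sections remain intact. I couldn't attribute the waviness or spacing to repair, although some may be real. I'll assess architecture on adjacent unheated sections with picrosirius red, and pilot enzymatic or lower-temperature retrieval against those before making detailed maps.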